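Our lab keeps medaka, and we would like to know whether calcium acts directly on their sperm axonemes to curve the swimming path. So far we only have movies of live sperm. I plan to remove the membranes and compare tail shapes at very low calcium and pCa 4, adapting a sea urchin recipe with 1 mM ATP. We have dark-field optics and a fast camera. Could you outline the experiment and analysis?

Settle the ATP concentration first, and let the calcium condition decide it. In zebrafish, more ATP gives faster beating in fewer cells, and at pCa 4 just 150–200 µM can abolish movement while some EGTA controls keep going. That limit has little evidence behind it and no established mechanism. Many species tolerate millimolar ATP, so medaka needs its own test.

1. Make a starting buffer of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Strip the sperm in 20 volumes of buffer plus 0.1 mM EGTA. Hold them on ice for no more than an hour.
3. Dilute into 10 volumes of buffer with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). The ADP makes frequencies less variable.
4. Repeat both conditions at 100, 150 and 200 µM ATP, leaving ADP unchanged. Include your 1 mM if you wish. Record the fraction beating and the frequency separately.
5. Adopt the level with the most steady beaters in calcium for every sample. If only the calcium slides are still, reduce ATP before blaming calcium alone.
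6. Film cells with stuck heads and free tails at about 100 frames per second, and trace five or more frames across one cycle.
7. Pool the tangent angles and fit θ(s) = κs + b, where s is arc length. Compare |κ| as your asymmetry measure, since a ratio of bend curvatures at one position can miss differences.
8. Check that residuals oscillate evenly about zero. If they are skewed, analyze regions separately.

The zebrafish pattern to compare against is a nearly symmetric beat in EGTA and a slower, lopsided one in calcium. Report the fraction beating with your waveforms, do not treat the frequencies as physiological, and titrate again if you alter the buffer.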